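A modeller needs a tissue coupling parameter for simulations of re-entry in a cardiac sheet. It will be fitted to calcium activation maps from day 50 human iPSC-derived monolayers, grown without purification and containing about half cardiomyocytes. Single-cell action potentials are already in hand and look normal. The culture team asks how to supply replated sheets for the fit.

Begin with what generates a map. Activation time accumulates as excitation passes between connected cells, and apparent velocity is v = distance/delay. In a continuous sheet with fixed membrane properties, the fitted diffusion coefficient D scales as v². Halving velocity therefore quarters D.

In a replated sheet, those connections had to be rebuilt. Unpurified cardiomyocytes dissociated after about day 20 tend to form weakly linked clusters. Detours and bottlenecks lengthen the delay, so the fit absorbs a preparation artefact even when action potentials are normal.

It follows that specifying day 50 is insufficient, because dissociation age must also be fixed. Replate every batch on one day within days 12-18, and allow at least 10 days of recovery. Here, choose day 15 followed by 35 days on the final substrate.

Before fitting, require unbroken waves and 1:1 capture at 60 and 100 bpm, and compare velocity with undissociated day 50 controls. Since the age boundary has limited support, check it by replating on days 14, 18 and 24 and mapping on day 50.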